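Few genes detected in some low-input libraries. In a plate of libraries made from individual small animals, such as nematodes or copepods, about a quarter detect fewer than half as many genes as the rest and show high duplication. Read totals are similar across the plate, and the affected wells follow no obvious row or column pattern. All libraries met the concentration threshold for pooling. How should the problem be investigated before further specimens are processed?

The likeliest cause is that too little intact RNA reached reverse transcription in those wells, through incomplete lysis, degradation or a failed transfer. PCR can bring a few molecules up to the pooling threshold, so concentration hides the problem.

Start with the existing data. Downsample to equal depth and compare mapping, gene-body coverage and UMI counts, if available. Strong 3′ bias in full-length libraries suggests degradation, whereas normal coverage with few unique molecules suggests poor lysis or small specimens. Abundant adapter, microbial or intergenic reads suggest a nearly empty well. Check any saved cDNA traces, and compare failures against body size, stage, collector and time before freezing.

Next, run a pilot on expendable animals, with about 16 per condition, comparing current lysis against cutting or crushing each animal in the buffer. Warm detergent and proteinase K lysis can degrade C. elegans RNA without lowering yield, so if you use it, also test bead-milling undigested animals in guanidine buffer, followed by column or bead purification. Other species may differ, so compare cDNA sizes. Confirm each transfer under a microscope and freeze promptly. Include blanks and replicate wells of purified RNA, with equal spike-ins throughout. If cutting or crushing rescues the libraries, the cuticle was the barrier. If purified RNA also fails sporadically, examine pipetting, evaporation and bead losses. If only animals still fail, try guanidine lysis if you haven't already.

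Resume once the pilot is uniform, and screen future cDNA by housekeeping-gene qPCR before library preparation. Deeper sequencing of the poor libraries will mostly add duplicates.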